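Does a harsh treatment necessarily erase what you want to measure? The detergent Empigen is often expected to strip from RNA every protein that isn't directly bound or crosslinked. Yet the exon junction complex, a protein assembly deposited during splicing, clamps on so firmly that even an indirectly attached subunit still retrieves the RNA.

Likewise, formalin might be expected to wash drugs out of rat eyes. Brief fixation actually loses little from pigmented eyes, for unknown reasons, while supposedly safer fresh dissection contaminates the retina with drug-rich pigment. In both cases, intuition underrates what survives.

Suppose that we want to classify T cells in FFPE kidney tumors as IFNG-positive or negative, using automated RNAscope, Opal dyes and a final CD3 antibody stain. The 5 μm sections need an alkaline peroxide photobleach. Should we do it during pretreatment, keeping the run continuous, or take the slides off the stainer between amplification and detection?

The first option looks safer only if the assembled probes are presumed fragile. Like the clamped complex, they hold up, and like fresh dissection, the cautious route brings its own error. Early bleaching impairs staining, probably by degrading RNA, so expressing T cells could be called negative.

Choose the second option, and go no later, since HRP and dyes remain vulnerable. The evidence is qualitative, so pilot it.

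1. Pretreat normally, hybridize, apply AMP1–3 and rinse in PBS.
2. Bleach for 30 minutes on a white lightbox in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS.
3. Rinse thoroughly in sterile deionized water and wash buffer, then begin HRP detection.
4. Compare PPIB control counts with an unbleached neighbouring section, and shorten the bleach if they drop.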